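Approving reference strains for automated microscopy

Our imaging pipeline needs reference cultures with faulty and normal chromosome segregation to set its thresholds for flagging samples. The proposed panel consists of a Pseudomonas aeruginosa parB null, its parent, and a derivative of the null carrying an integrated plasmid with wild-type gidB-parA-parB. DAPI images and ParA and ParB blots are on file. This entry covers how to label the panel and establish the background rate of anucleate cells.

Labeling the integrant as normal because its blots look right could inflate the background rate and make the pipeline pass defective samples. Such a strain can retain both segregation and motility defects with apparently wild-type amounts of ParA and ParB. The rescued reference should have a restored native locus.

1. Resolve the integrant by a second crossover, using a counterselectable marker such as sacB. Rebuild the construct if necessary. This step matters most, because added copies may never give normal segregation.

2. Verify candidates by PCR and sequencing. The vector, duplicated DNA and null allele must all be absent, since surviving counterselection does not prove repair.

3. Culture parent, null, integrant and revertant together under matched conditions. The null's anucleate fraction is a few percent and rises in minimal medium and stationary phase, so mismatched cultures distort thresholds.

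4. Count manually before calibrating. About 1,000 cells reveal the defect, but each normal reference needs at least 5,000. When none of N cells is anucleate, record a 95% upper bound of roughly 3/N, because the true background may be too low to measure.

5. Test swimming and swarming individually. Better growth alone does not certify a rescued strain.

6. Blot both partners and inspect ParB by immunofluorescence. Most growing cells should show two to four symmetrical foci, which a bulk blot cannot reveal.

7. Set the background from the parent and a revertant that matches it. If a verified revertant stays defective, withhold it and investigate secondary mutations.

8. Describe the defect as mapping to the replaced region, since repair also reverses effects on neighbors and ParA. If you need a defective reference that keeps ParA, use a partial deletion retaining ParB's first 90 residues.

Integrant failure is documented only qualitatively, for one allele in one background. Record your integrant's own counts, as partial improvement is possible.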